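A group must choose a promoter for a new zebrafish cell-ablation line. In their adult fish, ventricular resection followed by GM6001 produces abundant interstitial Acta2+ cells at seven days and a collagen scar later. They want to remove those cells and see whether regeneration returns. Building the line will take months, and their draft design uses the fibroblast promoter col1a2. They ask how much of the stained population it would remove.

The answer follows from what generates the count. An antibody marks Acta2 in any cell containing it. After vessels are excluded, the total is therefore D + A, where D counts cells positive for both Acta2 and a col1a2 reporter, and A counts Acta2-only cells.

Ablation directly reaches only cells using the promoter, so the largest removable share is approximately:

F = D / (D + A).

The design assumes that activated fibroblasts supply the Acta2, making F large. However, resected zebrafish fibroblasts induce postnb and fn1a/b without detectably inducing acta2, and the extra cells under GM6001 lack the col1a2 reporter. The increase falls into A, leaving F near zero. The line could miss essentially the whole target.

Before building it, measure F in existing reporter fish at three and seven days, scoring about 650 cells per heart. Include fli1a, because endocardium also expresses col1a2 and is a possible, unproven source. Confirm with another fibroblast marker, as the evidence involves only one reporter.

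Assess activation separately through fibroblast numbers and their postnb and fn1a/b expression. Acta2 counts establish neither a "myofibroblast-like" identity nor responsibility for the scar.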